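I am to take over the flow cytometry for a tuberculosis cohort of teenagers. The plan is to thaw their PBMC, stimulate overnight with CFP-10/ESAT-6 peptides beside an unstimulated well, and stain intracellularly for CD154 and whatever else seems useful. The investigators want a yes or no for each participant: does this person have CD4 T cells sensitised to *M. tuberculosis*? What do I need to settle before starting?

These data arise when CD4 cells recognise peptide and switch on CD154 and cytokines, while the unstimulated well shows what stains anyway. That tempts me to subtract and call any remaining CD154 positive. Yet with this assay, in South African adolescents who later convert their interferon-gamma release assay (IGRA), over half have such a remainder while still negative, and conversion brings no significant rise. The reason is unsettled. IFN-γ, TNF and IL-2 start at little or nothing and all rise significantly.

So I need those three in the panel, and my readout will be CD4 cells making any of them. I'll give each person's stimulated and unstimulated counts to MIMOSA, a Bayesian mixture model. A yes requires a false discovery rate of at most 0.01 and a stimulated frequency at least three times background.

Labs get differing results with CD154, so I'll score it and the cytokines in our own IGRA-negative and IGRA-positive donors, by subtraction and by that rule. Unless CD154 separates them, I'll list CD154-only responses as of unconfirmed specificity and let cytokines decide.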